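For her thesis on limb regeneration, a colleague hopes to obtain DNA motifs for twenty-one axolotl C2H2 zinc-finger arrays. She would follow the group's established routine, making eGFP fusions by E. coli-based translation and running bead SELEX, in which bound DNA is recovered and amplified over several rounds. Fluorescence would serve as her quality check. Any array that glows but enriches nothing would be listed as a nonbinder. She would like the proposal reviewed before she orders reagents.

The weak point is the nonbinder list. With human C2H2 arrays in bead SELEX, E. coli-based translation and HEK293 lysate each yield motifs less than a fifth of the time, while wheat germ extract succeeds about half the time. Failed preparations often glow just as brightly. The gap isn't established for axolotl, but if it carries over, her list would contain many real binders.

She should compare sources first.

1. Choose about a dozen C2H2 proteins with known motifs, from axolotl or as close to it as possible. Make identical N-terminal eGFP fusions in her usual mix and in TNT SP6 high-yield wheat germ extract, allowing 5 µL of extract reaction per selection per cycle.
2. Lay out both sets in duplicate on one plate, with an eGFP-only control and identical beads and washes.
3. Load anti-GFP antibody ab290 onto Protein G Mag Sepharose Xtra, using 1 µL of slurry per selection. Block beads and plate with bovine serum albumin for 15 minutes and wash. Capture protein for one hour at room temperature and wash again.
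4. Bind the library for one hour at room temperature in 20 mM HEPES at pH 7, 140 mM KCl, 5 mM NaCl, 1 mM K2HPO4, 2 mM MgSO4, 100 µM EGTA, 1 µM ZnSO4 and 0.1% Tween 20.
5. Wash extensively, heat-elute and amplify, finishing with one extra PCR cycle with doubled primers and nucleotides.
6. With a random library, reduce single-stranded artifacts between rounds by adding 1:10 volume of 100 mM acetic acid, then 0.75 U of mung bean nuclease, for one hour at 30 °C.

She should count reproducible, expected motifs. If both sources fail, she should inspect capture, washes and library. If wheat germ recovers clearly more, she should switch, and otherwise keep her mix. Either way, she should report blank arrays as unresolved.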